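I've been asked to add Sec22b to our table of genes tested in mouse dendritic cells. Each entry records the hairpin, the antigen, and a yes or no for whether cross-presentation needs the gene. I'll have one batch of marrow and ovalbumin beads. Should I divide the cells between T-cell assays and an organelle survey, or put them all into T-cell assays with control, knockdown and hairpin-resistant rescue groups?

Depletion takes away everything a protein does, so one favoured activity can get credit for the lot. I remember that ATG2A mutants meant to stop lipid transfer can also hold membranes together poorly, which muddles the two contributions.

Sec22b has a similar catch. Its knockdown can almost eliminate IRAP/syntaxin 6 endosomes despite normal ER and lysosome markers, and losing IRAP itself hastens phagosome maturation and reduces cross-presentation. Before crediting ER delivery, I'd have to plot both markers against Sec22b per cell.

But misplacing credit requires a claim about a route, and our table makes none. Sec22b would be needed whichever route it served. I'll put everything into the three T-cell groups, and enter "yes" if presentation falls and rescue restores it.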